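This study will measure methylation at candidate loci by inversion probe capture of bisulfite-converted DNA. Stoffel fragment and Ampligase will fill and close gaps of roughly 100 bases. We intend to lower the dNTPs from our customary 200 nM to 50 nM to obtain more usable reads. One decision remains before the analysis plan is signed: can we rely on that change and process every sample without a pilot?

No. Although 500 nM dNTPs can yield proportionally fewer insert-containing reads than 5–50 nM, the outcome varies between laboratories, so a pilot will come first. We will sequence duplicate captures of our own material at 5, 50, 200 and 500 nM, each filled for 16 hours at 50 °C. Insert fraction, unique on-target molecules and coverage will be compared at matched depth. Library concentration will not be a criterion, because it includes empty circles. We will switch if a low level performs better, and otherwise retain 200 nM if it performs equally well.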